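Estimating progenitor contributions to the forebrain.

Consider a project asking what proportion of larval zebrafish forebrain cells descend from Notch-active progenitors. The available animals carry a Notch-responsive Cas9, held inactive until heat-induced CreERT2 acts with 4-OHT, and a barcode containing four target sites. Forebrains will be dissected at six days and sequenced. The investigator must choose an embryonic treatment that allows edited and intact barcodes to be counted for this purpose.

Broad labelling requires heat cycling. In these fish, one shock leaves most brain barcodes intact, so poor induction masquerades as absent signalling. Three widely separated shocks appear little better on gels, whereas cycling edits most mappable barcodes.

Apply 37°C for 35 minutes at 8 hours post-fertilization, then overnight 10 µM 4-OHT. From 24 hours, alternate 25 minutes at 37°C and 45 at 28.5°C sixteen times in drug, refreshed after cycle four. Finish with four further hours in drug at 28.5°C.

Cycling enlarges deletions, which simple counting tolerates. Reserve single shocks for sparse labelling or smaller deletions.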